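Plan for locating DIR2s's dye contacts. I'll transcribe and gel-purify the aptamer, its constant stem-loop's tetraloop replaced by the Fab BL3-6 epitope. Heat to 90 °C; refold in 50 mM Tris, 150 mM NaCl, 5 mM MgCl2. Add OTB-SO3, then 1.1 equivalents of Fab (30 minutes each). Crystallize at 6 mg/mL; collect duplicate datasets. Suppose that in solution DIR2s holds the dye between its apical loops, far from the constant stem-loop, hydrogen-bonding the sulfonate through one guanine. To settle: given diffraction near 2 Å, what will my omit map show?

The omit map should show clear positive density for OTB-SO3 between the apical loops, well away from the Fab. Expect a flat slab for the dye's ring system, stacked against loop bases, and a strong, roughly tetrahedral sulfonate peak with an oxygen about 2.7 to 3.2 Å from a donor nitrogen of one guanine. Hydrogens will be invisible at 2 Å, so the bond is inferred from distance and geometry.

The graft or Fab could mislead me if the replaced tetraloop helped form the pocket or position the apical loops. Here it caps a distant constant stem, whose pairing the graft preserves, and the Fab binds that hairpin after the RNA has folded and taken up dye. Neither is likely to rearrange the site. The Fab should mainly supply lattice contacts and a molecular replacement model.

At 6 mg/mL the complex is on the order of 0.1 mM, so stoichiometric or excess dye should give high occupancy, and the resolution is sufficient to identify the contacting guanine.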